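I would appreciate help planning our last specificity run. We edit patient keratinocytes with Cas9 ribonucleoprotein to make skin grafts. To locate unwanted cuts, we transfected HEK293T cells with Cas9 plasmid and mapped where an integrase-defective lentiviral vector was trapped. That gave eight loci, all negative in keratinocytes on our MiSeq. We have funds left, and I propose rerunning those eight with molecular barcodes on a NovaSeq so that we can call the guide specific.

All eight loci were nominated by trapping DNA at breaks in a plasmid-transfected line. Like GUIDE-seq, vector trapping can overlook infrequent cuts, and keratinocytes receiving a pulse of Cas9 protein may favor different sites. Extra depth at eight loci cannot expose a ninth, so spend the money on breadth.

1. Run COSMID or a similar genome-wide search, starting with three or fewer mismatches across the 19 PAM-proximal bases.
2. Build one panel from all those predictions and your eight loci. Do not drop a candidate for being silent in HEK293T.
3. Deep-sequence it in keratinocytes given the grafting protocol's enzyme, dose and delivery, beside unedited cells from the same patient. Aim to resolve around a tenth of a percent, and verify borderline sites in other donors.
4. Where editing is confirmed, test high-fidelity Cas9, making sure that the intended edit and viability are retained.
5. Report how sites were nominated, the number tested per enzyme and the detection limit.

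How often cell-line discovery misses edited sites is poorly established, so your guide may well pass. Unlisted loci, large deletions and rearrangements will remain untested.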